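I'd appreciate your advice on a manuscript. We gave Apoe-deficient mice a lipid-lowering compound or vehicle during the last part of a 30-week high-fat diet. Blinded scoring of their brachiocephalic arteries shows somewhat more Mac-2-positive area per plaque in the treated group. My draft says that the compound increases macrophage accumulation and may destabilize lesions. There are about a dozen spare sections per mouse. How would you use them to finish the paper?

I would first test whether macrophages really increased. After so long on the diet, many macrophages in your vehicle group probably lack galectin-3, the protein Mac-2 detects. Statins and cholesterol withdrawal raise the positive share, and your compound might do likewise. You could even have fewer macrophages with more staining, an error that blinding cannot prevent.

1. Give priority to a CD68, galectin-3 and nuclear co-stain on four sections per mouse. Base your conclusion about accumulation on CD68 across the full plaque.
2. Work out f = double-positive cells/all CD68-positive cells for every mouse, and show it in a separate panel as phenotype.
3. Multiply your treated-to-vehicle Mac-2 ratio by f(vehicle)/f(treated). Expect only rough agreement with the CD68 ratio, since you are mixing areas with counts.
4. Look for CD68 overlap with smooth muscle actin. Smooth muscle cells can gain CD68 and lose actin, so claims about origin would need lineage tracing.
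5. Use the remaining sections for collagen, smooth muscle and necrotic core before saying anything about destabilization.

Meanwhile, replace "macrophage accumulation" in the draft with "Mac-2-positive area."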